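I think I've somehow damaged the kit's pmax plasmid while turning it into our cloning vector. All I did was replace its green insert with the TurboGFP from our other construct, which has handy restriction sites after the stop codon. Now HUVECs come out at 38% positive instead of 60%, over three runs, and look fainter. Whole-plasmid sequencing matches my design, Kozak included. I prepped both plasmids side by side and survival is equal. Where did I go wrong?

You probably haven't damaged anything. The likeliest cause is the reporter swap itself. Although the kit's maxGFP and TurboGFP are close relatives, TurboGFP can give less signal per cell, so weakly expressing HUVECs fall below your gate even with equal delivery. That lowers both brightness and percent positive. The kit protein's tendency to form stable aggregates may explain its advantage, though that is unproven. Check whether your positives merge into the negative peak, which makes the percentage sensitive to brightness.

I'd also rule out these causes, in order, aligning your sequence against the original pmax to reveal any problem in the design itself:

1. The inserts differ in other ways. Differences in codons or protein ends can change how much accumulates. Translate yours through to the stop and look for a tail, particularly the PEST degradation tag on destabilized TurboGFP. Remove any tail, or restore the original coding sequence.

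2. The swap changed the untranslated regions. Check that the intron and polyadenylation signal are intact, and that you haven't imported an upstream ATG or extra donor sequence with those restriction sites. If you have, restore the original flanks.

3. The preps differ. Parallel preps and equal survival argue against endotoxin, but nicking or RNA carryover can still lower the effective dose. Compare both uncut on a gel, measure them with a DNA-specific dye, and prep again if they differ.

To separate delivery from expression, transfect equal molar amounts of each plasmid with a fixed amount of an mCherry plasmid, about a fifth of the total DNA. Use one batch of HUVECs, include mock and single-color controls, and compare median green intensity within the red cells at 24 hours. Similar red with weaker green points to the cassette, provided the DNA checks out. Weaker red as well suggests the prep or delivery.

If your own genes will replace TurboGFP and the backbone is intact, carry on cloning, because a dim reporter says little about how they will express. If you need the bright green signal, amplify the original maxGFP with your handy sites on the reverse primer, after the stop codon, and put that back. That also gives you a fair comparison, with the identical reporter in both vectors. If they then match, the gap came from the insert.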